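In a conditional knockout with incomplete deletion, the cells that keep the protein ("escapers") are not necessarily normal controls. When Bcl11b is deleted in mature mouse T cells with dLck-iCre, the CD4+ escaper minority is impaired alongside the deleted majority during the type 2 helper (Th2) response to the gut helminth Heligmosomoides polygyrus bakeri. Compared with cells from control mice, both populations shift from high towards low levels of the Th2 transcription factor GATA3, and a smaller share of their GATA3-high cells make the cytokine IL-4. Yet in infected mixed bone marrow chimeras, mutant donor cells have less GATA3 and IL-4 than control donor cells in the same host, so they have a cell-intrinsic defect. The usual reasoning, that similar defects in deleted cells and escapers exclude an intrinsic role, therefore gives the wrong answer here.

Escapers are likely impaired because the deleted majority supplies too little IL-4, which Th2 cells both make and use to differentiate. Alternatively, apparent escapers may have a defect of their own, for example because they have lost one allele or are deleted cells with leftover protein. The steps below apply in either case.

1. Before using escapers as controls, compare them with the same cell type from separate, equally challenged control animals, ideally carrying Cre but no floxed allele. If the escapers respond worse, their resemblance to deleted cells cannot exclude an intrinsic requirement.

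2. To test for that requirement, put mutant cells and independently derived control cells in the same animal. A mixed bone marrow chimera is a workable way to do this. Conditions that work are lethally irradiated CD45.1 hosts given a 1:1 mix of CD45.1/CD45.2 Cre-negative floxed marrow and CD45.2 mutant marrow, then left for at least eight weeks before challenge.

3. Use the CD45 markers to separate the donors and exclude host cells. For a Th2 response, compare the frequency of GATA3+ IL-4+ cells among each donor's CD4+ T cells. Mutant cells that lag behind responding controls in the same host have an intrinsic defect.

Shared impairment of escapers is known for this gene, Cre driver and infection, in the mesenteric lymph nodes. Whether it extends to other genes, drivers, challenges or deletion efficiencies isn't established, so do not assume that escapers are normal elsewhere. They remain usable controls when they respond like cells from control animals. By default, treat a similar defect in escapers and deleted cells as unresolved, include separate control animals from the start, and plan a comparison such as a mixed chimera before ruling out a cell-intrinsic role.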